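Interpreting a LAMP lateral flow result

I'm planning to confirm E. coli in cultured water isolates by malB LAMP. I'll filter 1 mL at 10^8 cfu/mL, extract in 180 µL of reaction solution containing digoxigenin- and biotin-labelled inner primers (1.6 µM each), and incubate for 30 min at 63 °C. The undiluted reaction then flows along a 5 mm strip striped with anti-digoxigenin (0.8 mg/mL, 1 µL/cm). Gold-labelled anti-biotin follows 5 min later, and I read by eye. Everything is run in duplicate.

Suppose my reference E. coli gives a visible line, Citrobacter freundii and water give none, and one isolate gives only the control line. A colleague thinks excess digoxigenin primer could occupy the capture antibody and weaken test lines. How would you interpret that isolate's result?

The strip receives far more digoxigenin than it can capture. The reaction contains about 290 pmol of labelled primer, while the line carries 0.4 µg of antibody, or roughly 5 pmol of binding sites at most. Your colleague is therefore right that free primer will compete with the product.

Whether that erases a line depends on how much of the digoxigenin ends up in amplicons that also carry biotin. A successful LAMP reaction incorporates a substantial share of its inner primers, and only a small amount of captured product is needed for visible gold. Competition matters most when amplification is marginal. Here, you start with about 10^8 cells, orders of magnitude above what LAMP normally needs, so a true E. coli should amplify strongly within 30 min even with inefficient extraction. Most tellingly, your reference gives a visible line with the same cell input, primer concentration and strip. Competition might make all positive lines somewhat paler, but it gives no reason for this isolate alone to lose its line.

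Provided both duplicates agree, I would report the isolate as malB-negative and not confirmed as E. coli, most likely because it is another organism. Its control line shows that the strip ran, the reference shows that extraction, amplification and capture work, and the Citrobacter and water show no false signal. You do not need to dilute the reaction or reduce the primers to make that call.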